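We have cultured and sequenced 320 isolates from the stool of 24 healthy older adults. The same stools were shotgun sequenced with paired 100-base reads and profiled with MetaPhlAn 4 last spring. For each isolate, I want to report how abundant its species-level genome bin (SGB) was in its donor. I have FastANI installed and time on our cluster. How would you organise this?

With only 320 genomes, I would put every one through MetaPhlAn as simulated reads before joining anything. FastANI finds the nearest whole genome, whereas your stool profiles rest on marker genes. The two can name different SGBs for all members of a bin, even with strong matches and the same database. A donor would then appear to lack an organism, or be credited with another's abundance.

Start by recovering last spring's software version, database release and settings. Run FastANI against that release's centroids, or representatives where centroids are missing. Pencil in the best hit with identity above 94% and with more than 30% of query fragments matched.

Next comes the part that matters most. Use ART's HiSeq 2500 model to generate paired 100-base reads at tenfold coverage, one read set per genome, including genomes that missed the cutoffs. Profile each set exactly as you did the stools. A pure isolate should give one dominant SGB, so investigate multiple sizeable hits for contamination or ambiguous markers.

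Now tabulate FastANI labels against MetaPhlAn labels. Matching labels stand. A bin whose members all come back under one other SGB takes that SGB, while a bin with mixed answers needs a decision for each isolate. Genomes that failed FastANI take the profiler's assignment, and those unassigned by both are excluded.

Keep columns for both labels and the final choice. Look up donor abundances using MetaPhlAn's exact identifier, with any group suffix intact. Finally, inspect frequently cultured bins that appear in no stool profile. Where the simulated reads were also missed, report abundance as unknown.

I cannot predict how many labels will change, because no general rate is known, so count yours. The thresholds are practical choices, and a changed label tells you which row to use without proving either classification correct.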